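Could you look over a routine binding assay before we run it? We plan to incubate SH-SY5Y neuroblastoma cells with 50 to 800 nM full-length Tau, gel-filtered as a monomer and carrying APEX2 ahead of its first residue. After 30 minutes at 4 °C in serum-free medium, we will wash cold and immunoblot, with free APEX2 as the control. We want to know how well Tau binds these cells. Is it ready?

Your question is about the natural protein, but all your measurements will come from one fusion. An added domain takes up room, and can prevent a contact without affecting yield or purity.

Distance from the best-known binding site offers little protection. In yeast, tags on two arginine synthesis proteins can together shut down the pathway, even though one sits away from the part that binds the other. Possibly they disturb a larger assembly.

In your construct, the well-known site is the heparin-binding repeat region, and the seemingly remote addition is a 27 kDa enzyme. Here it takes no second tag to cause trouble. Expect a flat curve near background, which would wrongly suggest that the cells cannot bind Tau.

APEX2 on Tau's N-terminus wipes out detectable binding to neuroblastoma cells despite intact repeats, most likely by obstructing a membrane-binding region at that end. Move it to the C-terminus, and don't count on a longer linker or more protein as a substitute. Then run your present protocol with both orientations and free enzyme at equal molarity, loading the inputs on the same blot. Subtract the free enzyme signal at each concentration, and use the fusion whose net binding increases with dose.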